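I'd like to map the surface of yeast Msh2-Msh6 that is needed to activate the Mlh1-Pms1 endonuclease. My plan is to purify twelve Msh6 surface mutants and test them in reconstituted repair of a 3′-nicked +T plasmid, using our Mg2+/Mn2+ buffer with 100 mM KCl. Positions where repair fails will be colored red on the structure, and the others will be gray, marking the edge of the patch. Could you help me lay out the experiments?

Your boundary depends on the gray positions, and normal repair at 100 mM KCl cannot justify that color. Msh2-Msh6-S1036P would come out gray in your screen, yet at 140 mM it is highly defective in activating Mlh1-Pms1 and its repair falls, while wild-type repair holds. No other mutant is known to hide this way, but you cannot assume that your twelve are exempt.

1. Work out total KCl for each tube. Multiply each addition's KCl concentration by its volume, sum the products, and divide by the reaction volume. Include protein stocks and diluents, then match mutant and wild type.
2. Assay repair at both 100 and 140 mM total KCl, with wild type alongside and a reaction without Mlh1-Pms1 for background. This is the change that does most to protect your map.
3. Assay nicking at the same two concentrations by denaturing gel and Southern blot. Nicking at 100 mM alone would also miss S1036P, because its activation is restored there.
4. Compare each mutant with wild type at the same salt. If your wild type weakens at 140 mM, try an intermediate concentration before scoring.

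Don't substitute a nuclease-dead control for the second concentration. At 100 mM, repair with S1036P weakens when Mlh1-Pms1-E707K is used, just as you would expect of a healthy protein.

Be careful about labeling the patch a binding site, too. Even for S1036P, nobody has pinned down which interaction the salt disrupts, and a loss of nicking does not show direct contact.

Use three colors. Make a position red if its mutant nicks poorly at both concentrations, and amber if the mutant alone drops at 140 mM. Reserve gray for mutants that match wild type in both assays at both concentrations, and put the total KCl values in the legend.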